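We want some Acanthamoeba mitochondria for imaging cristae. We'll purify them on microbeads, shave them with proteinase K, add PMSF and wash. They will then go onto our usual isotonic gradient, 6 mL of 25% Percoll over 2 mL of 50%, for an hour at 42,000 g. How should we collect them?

Continued digestion during the spin is unlikely, since you inhibit the enzyme and wash it away.

Trimming a particle before a density separation can also change where it lands, by freeing it from lighter material. Shaved Acanthamoeba mitochondria probably shed foreign membranes in this way. In a three-step gradient they pass through the 35% layer that normally supports them and rest on the 50%, so they are easily missed.

Your gradient, however, has no middle step. Shaved or not, the mitochondria cross 25% and stop on 50%, so the density increase cannot change where you collect. Take about 2 mL from your usual interface with a syringe, dilute with 12 mL of isotonic buffer, and pellet for fixation.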